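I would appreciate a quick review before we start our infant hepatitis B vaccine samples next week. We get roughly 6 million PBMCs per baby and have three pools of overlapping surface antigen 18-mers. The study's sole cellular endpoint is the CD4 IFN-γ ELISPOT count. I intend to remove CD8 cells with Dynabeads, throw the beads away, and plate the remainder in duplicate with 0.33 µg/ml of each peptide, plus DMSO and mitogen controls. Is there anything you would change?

Your design is sound, so go ahead. Throwing beads away wastes a small sample when both subsets must be measured and half the blood is spent on a second depletion. In that case, the captured CD8 cells can be assayed on their beads with tenfold more peptide. Your only endpoint is the CD4 count, so the entire sample already serves it, and keeping the beads would give you no additional CD4 wells.

Rock the PBMCs with five to ten washed beads per expected CD8 cell for 20 minutes at 4°C, then pass the free cells over the magnet twice. This leaves the CD4 cells unbound and among their accessory cells, as you want them. Pellet them and resuspend in 1.2 ml of medium. At 100 µl each, you have 12 wells, and your pools and controls need ten.

Keep your peptide concentration, which suits CD4 cells, and match the DMSO in the negative wells. Verify on a practice sample that more than 95% of CD8 cells are removed. After a 24-hour incubation, record spots per 500,000 input PBMCs.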